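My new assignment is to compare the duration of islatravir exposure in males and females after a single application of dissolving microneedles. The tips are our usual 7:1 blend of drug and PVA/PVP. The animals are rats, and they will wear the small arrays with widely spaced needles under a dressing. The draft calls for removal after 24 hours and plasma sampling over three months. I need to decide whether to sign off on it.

The thing to consider with tips this heavily loaded is whether they will have left the patch by the time I remove it. They can take two days or more to dissolve when large, dense patches are thumb-pressed onto living minipig abdomen. There, removal after one day takes most of the drug away, and 48 hours of wear is the right starting point.

But I am dosing rats with the small, widely spaced arrays. In that combination the tips deposit within 24 hours and give months of detectable drug. I am not carrying a wear time over to a different species or a different patch, and a second day in dressings would burden the animals needlessly.

So the job needs only the ordinary care. I will use the same site, pressure and dressing in both sexes, record body weights so that I can express dose per kilogram, and bleed both groups on the same schedule. I am signing off on the draft with removal at 24 hours.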